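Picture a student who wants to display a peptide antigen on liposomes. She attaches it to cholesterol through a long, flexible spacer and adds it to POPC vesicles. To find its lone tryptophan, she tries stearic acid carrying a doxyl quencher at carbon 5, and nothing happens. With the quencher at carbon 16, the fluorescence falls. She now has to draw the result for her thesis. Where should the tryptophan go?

You want to say the center, but a residue there should usually feel both quenchers. Chains bend, and carbon 16 is probably visiting a tryptophan at the surface. That explanation is inferred, so she should check that both probes went in. Either way, she has no depth. She must compare acrylamide quenching and emission spectra with and without vesicles. Strong protection plus a blue shift means burial. Continued quenching and emission near 350 nanometers mean water. If an independent assay, such as di-8-ANEPPS, also shows binding, that wet tryptophan belongs at the surface.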